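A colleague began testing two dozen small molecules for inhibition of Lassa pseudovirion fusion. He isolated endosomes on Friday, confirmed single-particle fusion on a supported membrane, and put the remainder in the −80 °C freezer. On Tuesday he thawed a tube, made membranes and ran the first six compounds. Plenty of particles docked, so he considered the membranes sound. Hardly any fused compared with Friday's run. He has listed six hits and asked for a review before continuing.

The endosomes were frozen between Friday's control and Tuesday's treatments. That alone could explain all six hits, because thawed endosomes can produce membranes that lose their smooth appearance and their ability to support fusion while docking stays normal. Binding therefore cannot show that the membranes were sound.

He should withdraw the hits, inspect a membrane from the thawed stock and run it with vehicle alone. That can reveal the damage but cannot reverse it, so he should expect to restart as follows.

1. He should arrange 4 °C storage before the next isolation and make sure that nobody freezes the material. This is the change that matters most.
2. He should fit the screen into two weeks, preparing membranes from the cold stock as required. Daily isolation is unnecessary, though replication and later work will need further batches.
3. He should document membrane smoothness and the fraction of docked particles that fuse while the batch is new.
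4. He should repeat both observations with vehicle in each session. Docking without control fusion should prompt a look at the membrane and the tube's temperature history.
5. He should report one minus the ratio of treated to vehicle fusion fractions, both from the same session and batch. Even refrigerated endosomes lose something like a quarter of their permissiveness in a fortnight, and an old control would turn that loss into apparent drug activity.
6. He should let the current control set the particle count. A drop of one quarter calls for about one-third more docked particles, and a much greater drop calls for a new batch.

The expected loss comes from sparse evidence and need not accumulate evenly, so it should never be used to adjust results. Should freezing become unavoidable, he must first show that a small frozen sample matches its unfrozen counterpart in both membrane appearance and fusion.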